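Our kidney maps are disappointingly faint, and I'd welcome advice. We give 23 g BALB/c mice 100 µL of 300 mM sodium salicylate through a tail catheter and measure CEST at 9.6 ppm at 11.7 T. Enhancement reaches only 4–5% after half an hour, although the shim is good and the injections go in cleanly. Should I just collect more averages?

Try changing the syringe to aspirin DL-lysine first. Averaging reduces noise, whereas this could roughly triple the contrast and speed its rise. It sounds backward, since aspirin has no phenolic proton to saturate, but the mouse makes salicylate from it within minutes. With so little time lost, how the compound travels apparently counts for more.

1. Make a fresh 98 mg/mL solution in sterile water. Your usual volume delivers around 240 mg/kg of aspirin, so establish that your mice tolerate it.
2. Take a B0 map, an unsaturated M0 image and ±9.6 ppm baselines (6 µT, 3 seconds, 10-second repetition time).
3. Inject and keep alternating offsets for at least an hour. Expect little at six minutes and a maximum at 30–40.
4. Subtract preinjection values from 1 − Mz/M0, where Mz is the +9.6 ppm signal. Apply a 20-image moving average, shortened if it blurs the upslope, and confirm that muscle stays flat.

The evidence is still sparse, so run some sodium salicylate animals alongside to measure your own gain.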